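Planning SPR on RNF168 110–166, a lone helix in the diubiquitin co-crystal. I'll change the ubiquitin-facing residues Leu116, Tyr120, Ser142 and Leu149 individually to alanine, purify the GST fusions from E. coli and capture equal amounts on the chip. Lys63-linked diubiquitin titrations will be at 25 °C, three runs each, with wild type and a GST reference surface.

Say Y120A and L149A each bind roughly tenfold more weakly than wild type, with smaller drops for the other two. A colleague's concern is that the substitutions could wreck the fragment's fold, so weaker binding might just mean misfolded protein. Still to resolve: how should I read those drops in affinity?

SPR responds to mass accumulating at the surface, and the affinity comes from how that response varies with diubiquitin concentration. Nonspecific binding to GST or the chip is largely removed by the reference surface. If these side chains contributed nothing to binding, the mutants should titrate like wild type unless the substitutions had some indirect effect.

Misfolding is the proposed indirect effect, but a lone helix has no tertiary core to wreck. Its exposed, ubiquitin-facing residues pack against the partner. The free fragment may be only partly helical, so a mutation could weaken binding by making the helix harder to form. To explain a tenfold drop, that penalty would need to be about 1.4 kcal/mol at 25 °C. Alanine, however, has the highest helix propensity of the standard residues, so replacing leucine, tyrosine or serine should preserve or slightly increase helicity. Losing a side-chain contact along the helix would typically cost only a few tenths of a kcal/mol.

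Equal GST capture could also conceal clipped or inactive fusion protein. That would lower the maximum response while leaving the dissociation constant of the intact molecules essentially unchanged, so it would not mimic weaker affinity provided the maximum is fitted for each surface.

The drops are best read as lost interface contacts, supporting the co-crystal structure. Tyr120 and Leu149 each contribute roughly 1.4 kcal/mol relative to alanine, while Leu116 and Ser142 contribute less. Misfolding is an unlikely explanation, and this reading does not need to wait for a folding assay.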